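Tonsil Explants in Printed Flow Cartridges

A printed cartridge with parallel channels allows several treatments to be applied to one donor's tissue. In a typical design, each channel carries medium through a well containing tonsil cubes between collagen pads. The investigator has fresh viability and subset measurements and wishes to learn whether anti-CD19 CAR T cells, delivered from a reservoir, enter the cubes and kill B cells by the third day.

The mount needs attention before anything else. Porous collagen lets lymphocytes drain into the channel and preserves viability poorly, so even untreated wells lose B cells.

Replace the pads with 300 µL of 0.5% agarose, cast at 40 °C around four 3 mm cubes. Leave room for medium to pass the set gel. Supply each channel with 10 mL, cycling 3 mL in each direction at 1 mL/min with five-second rests.

Introduce CFSE-labeled effectors into the reservoir at 24 hours, in a number equal to total tissue cells multiplied by the measured B cell fraction. The gel stays in place. Contrary to predictions from pore size, CAR T cells infiltrate sparsely and produce measurable depletion over the following 48 hours.

At harvest, section two cubes to establish entry. Analyze two by cytometry, comparing live B cells with those from a channel given untransduced effectors.

Tonsil is less durable than lymph node, and the technique has had little validation. Qualify each cartridge design by counting escaped cells and comparing viability with fresh tissue.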